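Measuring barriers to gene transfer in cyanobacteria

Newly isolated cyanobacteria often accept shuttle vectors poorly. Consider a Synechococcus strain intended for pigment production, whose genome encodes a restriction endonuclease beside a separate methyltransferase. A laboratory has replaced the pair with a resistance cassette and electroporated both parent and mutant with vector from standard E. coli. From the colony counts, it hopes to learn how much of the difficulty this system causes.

Measure restriction with a mutant that retains methylation and lacks only endonuclease activity. For vector with unprotected sites, calculate R = E(endonuclease mutant) / E(parent), where E is transformants per microgram. Construct the confidence interval from log efficiencies and convert it back. Weak restriction requires R to lie tightly around one. Protected vector from the parent should also yield about one.

Removing both genes is less informative because loss of methylation can induce a previously silent Type IV nuclease, which cleaves methylated DNA. Two strains may then transform equally badly for different reasons. The prevalence of this response has not been established.

Two checks address it. First, transform each strain with vector isolated from E. coli, the parent and the cassette mutant. A second barrier predicts that the cassette mutant will favor self-derived over parental DNA, an advantage lost after passage through E. coli. Second, express the methyltransferase while culturing that mutant for electroporation. Against an empty-vector control, only methylated preparations should benefit.

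If both checks are positive, seek upregulated nucleases in the transcriptome and test whether deleting the candidate eliminates the preference.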